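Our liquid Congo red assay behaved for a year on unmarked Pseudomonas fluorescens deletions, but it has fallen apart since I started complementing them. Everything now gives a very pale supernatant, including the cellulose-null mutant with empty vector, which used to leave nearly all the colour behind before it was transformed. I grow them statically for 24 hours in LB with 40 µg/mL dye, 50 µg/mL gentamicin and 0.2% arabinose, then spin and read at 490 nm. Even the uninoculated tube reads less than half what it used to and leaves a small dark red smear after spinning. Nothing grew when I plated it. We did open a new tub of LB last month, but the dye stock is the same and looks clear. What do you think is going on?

The gentamicin is most likely precipitating your Congo red. It is a polycation and the dye is anionic, so they can form a complex that spins down. The smear in your sterile tube shows that cells aren't needed, and gentamicin arrived with the complementation. The new LB is a less likely cause, and arabinose is very unlikely.

1. Confirm it with sterile tubes of LB and dye containing no additions, gentamicin, arabinose or both. Add old or borrowed LB with dye as a fifth tube, then incubate, spin and read as usual. Loss only with gentamicin settles it, while loss in plain new LB but not old means changing the lot.
2. If it is gentamicin, keep selection in the precultures, wash the cells, and run the assay with arabinose and dye alone. Plate dispersed endpoint samples with and without gentamicin to check plasmid retention.
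3. If the plasmid is lost too quickly, grow with gentamicin but no dye. Wash the cells and pellicle together, then bind dye for one to two hours in antibiotic-free medium. For a permanent fix, mini-Tn7 complementation needs no ongoing selection.

Don't try to rescue the affected runs by subtracting the blank, since precipitation also changed how much dye was available. You'll know the assay is back when the empty-vector null matches its untransformed parent.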